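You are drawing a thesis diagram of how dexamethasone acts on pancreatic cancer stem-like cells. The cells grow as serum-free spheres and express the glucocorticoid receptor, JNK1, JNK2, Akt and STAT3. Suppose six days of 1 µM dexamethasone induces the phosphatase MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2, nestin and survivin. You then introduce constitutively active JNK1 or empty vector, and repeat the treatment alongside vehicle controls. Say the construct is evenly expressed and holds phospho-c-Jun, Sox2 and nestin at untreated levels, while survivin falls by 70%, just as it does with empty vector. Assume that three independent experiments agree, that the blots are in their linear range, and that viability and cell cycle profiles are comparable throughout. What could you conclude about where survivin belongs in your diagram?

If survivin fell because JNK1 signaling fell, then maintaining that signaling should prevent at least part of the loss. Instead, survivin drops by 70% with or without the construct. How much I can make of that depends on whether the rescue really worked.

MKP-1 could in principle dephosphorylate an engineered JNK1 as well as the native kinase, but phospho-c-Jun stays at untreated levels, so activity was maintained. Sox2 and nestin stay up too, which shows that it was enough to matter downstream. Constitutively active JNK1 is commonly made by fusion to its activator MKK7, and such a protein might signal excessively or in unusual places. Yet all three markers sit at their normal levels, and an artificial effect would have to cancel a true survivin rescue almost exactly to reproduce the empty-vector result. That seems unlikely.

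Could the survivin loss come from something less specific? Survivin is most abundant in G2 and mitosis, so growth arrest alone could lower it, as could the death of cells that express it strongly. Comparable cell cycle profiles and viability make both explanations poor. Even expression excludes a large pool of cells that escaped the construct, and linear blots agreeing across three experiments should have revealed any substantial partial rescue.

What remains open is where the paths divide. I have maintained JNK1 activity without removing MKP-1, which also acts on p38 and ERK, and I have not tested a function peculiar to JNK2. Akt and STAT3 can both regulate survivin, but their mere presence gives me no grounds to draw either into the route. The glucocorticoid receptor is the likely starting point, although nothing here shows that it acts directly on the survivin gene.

Can I even say that the paths divide above JNK? That would require the rescue to have restored the whole family, and my evidence for restored activity is phospho-c Jun, which JNK1 can maintain by itself. JNK2 is present, is also a substrate of MKP-1, and presumably remains suppressed. If JNK1 supports Sox2 and nestin while JNK2 supports survivin, I would get exactly these blots, however often I repeated them. Unlike Akt or STAT3, JNK2 belongs to a family whose phosphorylation I know has fallen, so it is the first candidate to examine.

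Separate knockdowns of JNK1 and JNK2, with all three proteins blotted side by side, would test that division of labor. An MKP-1 knockdown under dexamethasone would test whether they share the upstream step.

For now, my conclusion is that JNK1 activity alone cannot protect survivin, and that its dependence on the JNK family remains open. I will put Sox2 and nestin under JNK1 specifically, and show survivin under JNK2 with a dashed arrow labeled as an untested hypothesis.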